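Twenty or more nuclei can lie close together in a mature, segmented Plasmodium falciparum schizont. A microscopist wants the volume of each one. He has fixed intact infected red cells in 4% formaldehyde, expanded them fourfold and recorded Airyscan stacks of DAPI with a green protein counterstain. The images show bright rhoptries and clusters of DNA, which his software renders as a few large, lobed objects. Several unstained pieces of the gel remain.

The microscope blurs each nucleus, so DAPI signals from neighbours add together in the gap between them. A low threshold bridges that gap, while a high one shrinks the nuclei. Now suppose a second channel, M, is bright at nuclear edges and dim inside. The difference S = DAPI − M falls mainly at the edges, deepening the valley between neighbours.

DyLight 488 NHS ester in plain PBS makes a poor M because it follows protein density. Diluted in 3% bovine serum albumin (BSA) in PBS, however, it marks the nuclear envelope and the parasite and red cell membranes. This effect is empirical, unexplained and only lightly tested, so check both diluents on spare pieces.

It follows that he should stain for 2.5 hours with DAPI and 10 µg/mL dye in 3% BSA/PBS. A BSA block alone will not work. After washing, re-expansion and imaging at 0.2–0.3 µm intervals, he should threshold S automatically and inspect the surfaces for merging, splitting or interior loss. Dividing by 4³ = 64 converts these DNA-based volumes to their original scale.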